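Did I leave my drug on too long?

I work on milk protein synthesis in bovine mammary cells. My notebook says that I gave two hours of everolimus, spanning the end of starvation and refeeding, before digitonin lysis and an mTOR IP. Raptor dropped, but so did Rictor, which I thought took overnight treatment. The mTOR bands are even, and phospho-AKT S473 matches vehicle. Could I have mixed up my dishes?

You need no mix-up to explain this. Two hours of everolimus can lower both partners in an mTOR IP while sparing phospho-AKT. The overnight rule concerns signaling, whereas an IP measures what stays bound through extraction, and either can change without the other.

Calculate Rictor per precipitated mTOR, relative to vehicle, across about four matched experiments. Check with a Rictor IP too, since the detailed evidence is from mouse fibroblasts. If the drop holds, call it reduced recoverable association. It does not prove that mTORC2 stopped working or separated inside your cells.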